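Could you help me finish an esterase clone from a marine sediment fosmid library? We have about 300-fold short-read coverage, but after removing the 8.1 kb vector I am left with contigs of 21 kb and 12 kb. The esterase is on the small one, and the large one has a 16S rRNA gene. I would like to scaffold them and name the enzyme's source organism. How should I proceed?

Hold off on scaffolding, because that 16S gene may come from another organism. Ligation can put two inserts and two backbones into one circle, and assembly merges the backbones before you trim them away. Your 33 kb plus two vectors is 49.2 kb, within lambda's packaging range of roughly 38 to 52 kb.

1. Restreak the clone and prepare DNA from one colony to exclude a mixture.
2. Count contig ends adjoining vector in untrimmed reads. Two suggest one insert and four suggest two. This screen is reasoned from geometry and has not been validated.
3. Most importantly, obtain long reads and close the circle without removing vector. Each backbone must be spanned by reads anchored in unique sequence on both sides.
4. Digest with an enzyme that cuts once in the vector and never in the inserts. Expect one fragment per backbone, with sizes adding up to the assembly.

If the contigs join directly, you can use the 16S gene to place the esterase. If vector separates them, classify the 12 kb contig on its own and verify the activity by subcloning. Meanwhile, report two contigs of unknown linkage.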